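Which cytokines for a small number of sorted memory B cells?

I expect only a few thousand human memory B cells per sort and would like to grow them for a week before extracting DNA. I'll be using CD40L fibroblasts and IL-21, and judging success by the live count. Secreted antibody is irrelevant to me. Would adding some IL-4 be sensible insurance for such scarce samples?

Don't count on it as insurance. With total B cells from human blood on CD40L feeders and IL-21, IL-4 cuts the number recovered, and even 1 ng/mL lowers the fraction alive. Whether sorted memory cells respond the same way is unsettled, so assume it could cost you cells too. Going without means giving up IgE, and you don't need that.

Put 1,000 cells on about 4,000 feeders per well with just 10 ng/mL IL-21. Refresh half the medium, including IL-21, on days 3 and 5, then count and extract on day 7.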